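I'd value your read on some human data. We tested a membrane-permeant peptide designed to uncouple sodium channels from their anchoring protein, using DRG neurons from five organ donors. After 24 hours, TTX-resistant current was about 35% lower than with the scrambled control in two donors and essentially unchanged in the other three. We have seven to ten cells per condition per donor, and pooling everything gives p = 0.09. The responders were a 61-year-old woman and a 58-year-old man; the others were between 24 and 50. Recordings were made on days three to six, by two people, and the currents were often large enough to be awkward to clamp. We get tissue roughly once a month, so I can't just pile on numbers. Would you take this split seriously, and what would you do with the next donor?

I'd take it as a reason to keep testing the peptide, but I wouldn't believe in responders and nonresponders yet. With seven to ten cells per group and the usual spread in human DRG currents, a modest shared effect could easily look like 35% in two donors and nothing in three. The age pattern is worth noting, but any two of five donors will be the oldest pair one time in ten. The pooled p value also treats cells as independent, so plot each donor's effect with its confidence interval and analyze log current density in a mixed model that lets the effect vary by donor.

After sampling noise, my main concern is clamp quality. A 20 nA current through 2 megohms of residual resistance gives a 40 mV error, which can distort or hide a difference. Reanalyze with a fixed cutoff, such as 10 mV, and see whether the split survives, remembering that this preferentially removes large currents. Then check whether it follows operator, culture day, cell size or peptide batch.

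If your target is ankyrin-3, also check donor histories for neuropathy or chronic pain. Uncoupling Nav1.8 from it can lower current in sensitized or injured neurons while doing little at rest, probably because it retains newly delivered channels. Whether that holds in human DRG is uncertain.

For the next donor, I'd run peptide against scrambled at the same concentration, aiming for about 15 cells each. For an ankyrin-3 peptide, give both groups 250 µM 8-Br-cAMP for 30 minutes at 37°C just before recording, and add smaller unstimulated groups to check that cAMP raises control current and whether the peptide needs it. Have one blinded person interleave the conditions within a fixed two-day window, always 24 hours after dosing. Lower external sodium to around 20 to 30 mM with choline or NMDG, use 1 to 2 megohm pipettes with at least 80% compensation, and record at a fixed time after break-in. Choose similarly sized cells with few processes. If neurites spoil the clamp, record earlier or replate beforehand.

Write down the exclusion rules and age prediction now, and apply them to the next three or four donors. Use spare coverslips to check uptake of labeled peptide, and freeze tissue to measure the anchoring protein later. If the split persists under good clamp, those and sensitization are the first biological explanations I'd pursue. If currents stay too variable, surface biotinylation offers an independent readout, provided you have enough cells.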